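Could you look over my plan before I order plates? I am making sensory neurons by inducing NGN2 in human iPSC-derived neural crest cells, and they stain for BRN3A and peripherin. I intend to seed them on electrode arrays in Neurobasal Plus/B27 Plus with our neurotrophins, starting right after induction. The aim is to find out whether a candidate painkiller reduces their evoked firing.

Freshly induced NGN2 neurons remain sensitive to regional signals, and early Plus medium nudges them toward posterior fates. Someone making forebrain neurons should therefore spend the first week in Neurobasal with B27 without vitamin A. You are making sensory neurons, for which that delay is unnecessary, and peripherin is a marker you want. Go ahead with Plus from the day of seeding.

Plate equal numbers of viable cells on coated arrays, add your neurotrophins and feed as you normally do. Keep your routine BRN3A and peripherin staining for each batch, and confirm that the cells express the drug's target.

When evoked responses are stable between sessions, record a baseline. Add vehicle or a range of drug concentrations to randomly assigned wells, then repeat the same stimulus at the same temperature. Include lidocaine as a positive control for suppression. Express each well's response relative to its baseline and compare it with vehicle, which accounts for desensitization. Check viability afterward, and repeat across independent differentiations.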